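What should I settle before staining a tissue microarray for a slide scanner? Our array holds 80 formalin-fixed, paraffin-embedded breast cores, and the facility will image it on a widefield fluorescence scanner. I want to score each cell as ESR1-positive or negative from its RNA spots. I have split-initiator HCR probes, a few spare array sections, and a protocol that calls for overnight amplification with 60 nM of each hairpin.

Try 6 nM of each hairpin, and keep the overnight incubation. Whatever the imager, excess hairpins can leave nonspecific spots that turn negative cells positive, while cutting the time dims real spots against the cores' autofluorescence. Use 1 µL of each 3 µM stock per 500 µL of mix. Support for this dilution comes from a single laboratory, so run spare sections at 6, 20 and 60 nM, each with and without probes. Scan them identically, and take the lowest concentration that retains your known ESR1-positive cells.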